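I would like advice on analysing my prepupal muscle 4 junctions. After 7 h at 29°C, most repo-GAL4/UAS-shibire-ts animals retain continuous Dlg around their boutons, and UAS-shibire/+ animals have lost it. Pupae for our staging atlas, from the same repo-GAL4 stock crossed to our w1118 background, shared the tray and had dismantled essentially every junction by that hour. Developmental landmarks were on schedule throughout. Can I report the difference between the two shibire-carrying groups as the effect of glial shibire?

Yes, you can. That comparison misleads when the driver stock arrests dismantling unaided, as repo-GAL4 sometimes does at half or more of junctions. Your atlas pupae carry that very driver without shibire and dismantled normally under identical conditions, so the problem is absent here.

Subtract the UAS-shibire/+ arrest proportion from the experimental proportion, and give a confidence interval that allows for several junctions per pupa. Show the atlas scores beside them. You can read the difference as evidence that expressing shibire-ts in glia impairs postsynaptic dismantling.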